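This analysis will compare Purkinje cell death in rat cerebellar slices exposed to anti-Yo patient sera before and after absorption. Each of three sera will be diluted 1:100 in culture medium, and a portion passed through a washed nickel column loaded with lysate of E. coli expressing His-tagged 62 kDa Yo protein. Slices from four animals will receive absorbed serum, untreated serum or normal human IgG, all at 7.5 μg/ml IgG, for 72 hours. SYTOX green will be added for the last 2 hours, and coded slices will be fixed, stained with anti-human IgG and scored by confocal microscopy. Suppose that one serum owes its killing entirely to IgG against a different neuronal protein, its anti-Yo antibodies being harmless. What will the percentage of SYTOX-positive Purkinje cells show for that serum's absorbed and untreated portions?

Following the harmful IgG from serum to slice, the first place you could lose it is the column. Immobilised nickel has some affinity for IgG regardless of specificity, and retained E. coli proteins will capture antibacterial antibodies. Could that mimic specific absorption? It would have to remove most of the harmful antibody selectively. Nickel binding is largely a property of the constant region, so it should take harmful and irrelevant IgG in broadly similar proportions, and an antibody to an unrelated neuronal protein has no particular reason to bind bacterial proteins. Serum at 1:100 contains roughly 100 μg/ml IgG, so you can absorb a substantial general loss and still dose at 7.5 μg/ml, provided you measure human IgG after the column. Removing anti-Yo will, if anything, slightly enrich what remains.

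The flow-through could also pick up nickel or bacterial material that kills cells independently. However, the column is washed and the sample should then be diluted roughly tenfold, so enough carryover to add appreciable killing is unlikely.

In the slice, the harmful IgG then reaches its target as before, and SYTOX reports the resulting membrane damage whichever antibody caused it. The remaining place to lose something is the count. Absorption may weaken the anti-human IgG staining, so counting only IgG-bright cells could change your denominator. Purkinje cells are recognisable by their size and position, and identifying them that way avoids the problem.

You should therefore see about the same percentage of SYTOX-positive Purkinje cells with the absorbed and untreated portions, both above normal human IgG. Anti-Yo staining may fade, but the killing will persist, correctly indicating that this serum's toxicity does not depend on the antibodies removed by the Yo protein.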